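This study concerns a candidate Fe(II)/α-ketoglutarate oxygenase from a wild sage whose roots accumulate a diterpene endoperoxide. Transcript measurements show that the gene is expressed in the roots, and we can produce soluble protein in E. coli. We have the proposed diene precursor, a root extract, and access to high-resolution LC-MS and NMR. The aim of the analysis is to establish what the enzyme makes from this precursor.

A hasty analysis could report a rearranged isomer as the enzyme's product, complete with the expected mass and a clean NMR spectrum. The customary 50–100 µM Fe(II) far exceeds what the protein binds, and the surplus, kept reduced by ascorbate, can cleave an O–O bond. Our primary assay will therefore rely on copurified iron alone. Direct evidence for this artifact is limited, so the plan tests for it.

1. We will purify the protein without chelators.
2. We will incubate about 10 µM enzyme with 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, adding no iron. Reactions will run at 30 °C for 2.5 hours, with earlier samples.
3. A parallel reaction will receive 100 µM FeSO₄.
4. One control will contain 1 mM EDTA, and another will lack α-ketoglutarate. Turnover without supplementation will not imply metal independence, and tightly bound iron may resist EDTA.
5. We will quench without acid, which can also cause rearrangement.
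6. We will compare retention times at each candidate mass, including gains of 31.990 and 47.985 Da. A peak that replaces another of equal mass upon iron addition will count as a suspected artifact. If a line blocked at the next pathway step is available, its accumulated metabolite will be our reference.
7. We will scale up the condition that preserves the original product, then expose a portion to Fe(II) and ascorbate without enzyme and look for the isomer.
8. Because NMR shows O–O bonds only indirectly, we will seek a 2.016 Da gain on hydrogenolysis over palladium on carbon, recognizing that rearrangement or mixtures may obscure it.

If unsupplemented protein is inactive, we will load it with iron and desalt it, or titrate up to about one equivalent, judging by product identity. If both conditions give identical products, ordinary supplementation will be acceptable.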